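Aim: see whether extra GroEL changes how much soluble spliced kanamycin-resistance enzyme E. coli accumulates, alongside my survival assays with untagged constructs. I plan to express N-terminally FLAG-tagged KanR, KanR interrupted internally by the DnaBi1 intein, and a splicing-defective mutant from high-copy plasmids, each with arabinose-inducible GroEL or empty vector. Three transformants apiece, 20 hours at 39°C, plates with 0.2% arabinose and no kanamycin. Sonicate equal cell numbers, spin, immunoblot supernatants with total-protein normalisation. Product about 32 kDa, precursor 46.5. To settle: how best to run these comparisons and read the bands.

The blot responds to FLAG epitopes that remain in the supernatant, separated by size. A 32 kDa band therefore reports the net result of synthesis, splicing, solubility and degradation, which is the accumulation being asked about. Without kanamycin, there is no selection for cells that make more active enzyme.

The tag could alter folding or splicing, but it is a short peptide at the terminus, separated in sequence from the splice junctions and present with and without extra GroEL. To mislead, it would have to change the response to GroEL, rather than just the baseline yield. That is unlikely, and survival is measured independently with untagged protein.

Something else could also mimic product. Cleavage at the upstream junction releases a tagged fragment, but this runs below full-length KanR unless the insertion is very near the C-terminus. The splicing-defective mutant shows what no splicing looks like: precursor at 46.5 kDa, if soluble, and no product band. It would also expose a comigrating host protein or breakdown fragment.

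Abundant GroEL could inflate the total-protein signal and hide a modest increase. Excluding its band, near 60 kDa, from normalisation in every lane deals with that.

The plan is sound. Run each construct's GroEL and empty-vector samples on the same blot, both grown with arabinose, and compare normalised 32 kDa signals within the linear range, using uninterrupted KanR as the size reference. An increase in the intein construct means more soluble spliced enzyme. If uninterrupted KanR changes little, the benefit is specific to the intein-containing protein, whereas a similar rise in both suggests a general effect on KanR. An unchanged band means no detectable gain. Report precursor separately, since soluble product-to-precursor ratios alone do not measure splicing rate.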